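When does a second measurement tell you less than you think? Physiologists estimate muscle oxygen by shining infrared light through skin, and feel reassured when two detector spacings agree. Yet both light paths cross fat, which probably mutes the fall during exercise in both.

Toxicologists filming airway cilia measure beat rate and moving area. Both can look respectable in dying tissue, since both come from flickering pixels, possibly caused by drifting debris. In each case, one fault reaches both readings. This brings me to your proposal.

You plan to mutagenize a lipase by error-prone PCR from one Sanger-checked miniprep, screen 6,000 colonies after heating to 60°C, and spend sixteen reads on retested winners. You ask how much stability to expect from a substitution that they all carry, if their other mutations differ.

Your winners also have a common source, and whatever is wrong with it can reach them all. They are your readings, and the library is your layer of fat. Relatives that pick up different extra mutations look like separate discoveries, so you could credit a substitution that adds no stability.

A template variant too scarce for Sanger sequencing, below roughly 15–20%, can dominate a library before selection, possibly through amplification or cloning bottlenecks. Happily, you can sample that source directly. Give twelve reads to winners and four to random clones from plates selecting only for the plasmid. Treat changes in both groups as probable background, and test each candidate, including the shared one, alone in a clonally purified, verified parent.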